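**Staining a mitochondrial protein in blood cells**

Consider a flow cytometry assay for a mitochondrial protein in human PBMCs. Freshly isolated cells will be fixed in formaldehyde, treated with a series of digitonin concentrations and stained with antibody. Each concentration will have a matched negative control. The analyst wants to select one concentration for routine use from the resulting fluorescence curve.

Select the concentration that best separates specific staining from the control.

Taking the top of a digitonin curve is a concern in respirometry of fresh PBMCs. There, limited evidence indicates that the dose giving peak respiration with succinate and ADP is excessive, leaving uncoupled capacity below ADP-stimulated capacity, so doses are compared in complete runs.

These cells, however, are fixed. They have no respiratory capacity to preserve, and the titration measures the very signal that the assay will use. Calculate the separation at each concentration and adopt the best one.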